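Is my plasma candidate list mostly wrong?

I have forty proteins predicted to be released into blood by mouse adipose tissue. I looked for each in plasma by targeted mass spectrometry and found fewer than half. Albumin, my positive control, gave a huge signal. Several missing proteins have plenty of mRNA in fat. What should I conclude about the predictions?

Your only control is albumin, the most abundant plasma protein, so you haven't measured how often ordinary ones escape detection. Scarcity, processing and poor peptide ionization can all hide them. Put at least five established plasma proteins resembling your candidates in abundance, size and processing through identical peptide selection, preparation and scoring. If k of n appear, even a perfect list should give only about 40k/n detections. Compare your count with that rough benchmark. A match is compatible with good predictions, while each missing protein stays unresolved. Plentiful mRNA doesn't guarantee detection.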